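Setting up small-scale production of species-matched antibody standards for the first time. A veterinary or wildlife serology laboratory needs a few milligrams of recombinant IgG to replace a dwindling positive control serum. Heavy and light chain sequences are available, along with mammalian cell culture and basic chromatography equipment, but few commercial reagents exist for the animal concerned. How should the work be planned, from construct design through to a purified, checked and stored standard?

Express the antibody transiently with the species' own constant regions, then calibrate it against the old serum. Reserve that serum now for the comparison.

1. Choose a subclass that your assay's conjugate should recognise. To judge likely resin binding, align its Fc with human IgG1 and see whether the protein A and G contact residues at the CH2/CH3 junction are largely conserved. Order codon-optimised heavy and light chains with signal peptides in separate CMV vectors. A heavy chain C-terminal His tag is useful insurance when resin binding is unknown.
2. Transfect 30 mL of Expi293 or similar cells with 1 µg/mL total DNA at a 1:1 chain ratio, harvesting after five to seven days.
3. Test this supernatant in the actual serological assay, since recognition by the conjugate is essential. Also compare protein A and G capture, checking the flow-through for heavy chain, because neither sequence nor serum methods guarantee how an individual subclass will bind. Flying fox serum IgG prefers protein G, for example, yet recombinant black flying fox IgG1 purifies on either.
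4. Scale to twice the required yield, typically 100 to 300 mL. Elute at pH 3 (about 2.7 for protein G), neutralise immediately and exchange into PBS. If neither resin binds, use nickel resin after buffer exchange.
5. Measure A280 using the calculated extinction coefficient. Check reducing and non-reducing gels, and aim for over 95% monomer by size exclusion.
6. Dilute into negative serum from the same species, and titrate beside the old control over several independent runs to assign a value and acceptance limits.
7. Store single-use aliquots at −80°C, keeping the master stock near 1 mg/mL, and chart performance over time.

A monoclonal may not dilute in parallel with polyclonal serum. That is usually acceptable for a positive control, but for a quantitative calibrator, consider pooling two or three antibodies against different epitopes.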